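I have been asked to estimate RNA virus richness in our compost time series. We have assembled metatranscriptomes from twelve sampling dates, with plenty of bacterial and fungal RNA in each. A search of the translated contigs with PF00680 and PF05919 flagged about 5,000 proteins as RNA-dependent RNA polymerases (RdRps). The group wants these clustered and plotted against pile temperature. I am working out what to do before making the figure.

First I must make each protein choose between an RdRp profile and a reverse transcriptase (RT) profile. The alignments behind these two families have contained RT relatives, and compost microbes will supply many group II intron proteins. Raising the score or coverage threshold could leave me plotting intron diversity.

I'll build trees of the source alignments, recognize the groups by their well-characterized members, and, if both kinds appear, run hmmbuild on each group. My statistic is RdRp bits minus RT bits, and it must be positive. Known examples of both enzymes, held out of training, will show me which margins are too close to call.

A permissive search might overcount about tenfold, but that figure rests on little evidence and may not suit compost. I'll tally my own losses, including those among the strongest hits.

Next I'll drop anything that BLAST or PalmScan clearly identifies as RT. Before clustering, I want two more kinds of support, such as a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp. My final tree needs RTs too, or everything will land beside a virus.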